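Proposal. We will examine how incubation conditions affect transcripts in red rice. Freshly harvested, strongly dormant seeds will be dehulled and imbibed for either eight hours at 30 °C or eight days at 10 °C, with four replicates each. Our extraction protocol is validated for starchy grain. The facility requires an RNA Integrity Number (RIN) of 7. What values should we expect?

Review. Starch carryover is the obvious concern, but the validated protocol covers it. The design also applies one cutoff to differently treated groups, which can be costly when earlier conditions leave a lasting mark on one of them. In red rice, months of warm, dry afterripening lower RIN by about two units even after imbibition, so a cutoff of 7 can eliminate a whole treatment.

That requires a storage period, however, and these seeds all come straight from harvest. Dormant red rice gives good RNA after either incubation. Expect about 8 to 9 in both groups, keep the usual cutoff, and submit the samples as proposed.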